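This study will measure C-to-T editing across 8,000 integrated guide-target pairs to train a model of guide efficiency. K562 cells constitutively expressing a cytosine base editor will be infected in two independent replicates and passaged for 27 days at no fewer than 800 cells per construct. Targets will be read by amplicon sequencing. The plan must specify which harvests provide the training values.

The natural choice is the final harvest, because edits accumulate. However, low-activity cells may overtake edited cells despite high coverage, reducing editing and reproducibility from about week three.

We will instead designate days 10, 14 and 17 as primary. Because evidence for this interval is limited, we will also sample days 3, 6, 21 and 27. We will accept consecutive days with near-maximal mean editing at positions 4–8 and agreement across replicates and neighboring days, excluding later harvests once either deteriorates. Within each replicate, accepted days will be pooled per guide and position as summed edited reads over summed total reads.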